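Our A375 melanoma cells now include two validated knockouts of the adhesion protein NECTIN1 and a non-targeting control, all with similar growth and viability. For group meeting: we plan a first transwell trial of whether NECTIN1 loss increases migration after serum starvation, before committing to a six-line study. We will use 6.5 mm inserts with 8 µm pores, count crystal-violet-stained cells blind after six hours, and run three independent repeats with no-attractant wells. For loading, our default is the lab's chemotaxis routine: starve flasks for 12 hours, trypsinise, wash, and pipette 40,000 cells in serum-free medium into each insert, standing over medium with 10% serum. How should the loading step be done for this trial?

Let's see what could blur the comparison. Similar growth and viability, with only six hours of migration, make cell number an unlikely explanation, and two knockouts guard against a quirk of one line. A 6.5 mm insert has about 0.33 square centimetres of membrane, so 40,000 cells get roughly 800 square microns each. Once spread, many should touch their neighbours.

That matters, because NECTIN1 works at contacts between cells. If it restrains migration during starvation, a likely way is by helping the control cells hold on to one another. But the routine lets those contacts develop for twelve hours in a flask and then pulls them apart just before the measurement. Trypsin may also cut surface adhesion proteins, possibly including NECTIN1. So controls and knockouts would all start as single cells, with the controls temporarily more like knockouts.

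Could they recover in the insert? Perhaps, but settling, spreading and rebuilding junctions could use much of the six hours, and serum would meanwhile be diffusing up from below. The starved state might never be restored, and a negative result could wrongly kill the six-line study. Lifting with EDTA would spare the proteins, but it would still break the contacts.

So the cells need to starve where they will migrate. The cost is that some may cross early, possibly more in the knockouts. Keeping the medium identical on both sides avoids a gradient, though it won't stop random movement. Your no-attractant wells will include those early crossers, but can't separate them from cells that cross during the assay, so we need a starting count.

I'd seed the 40,000 cells into each insert first and let them attach and spread for a few hours with complete medium on both sides. Then rinse both chambers, starve in place for twelve hours, and start the six-hour clock by moving the inserts over 10% serum, or serum-free medium for the no-attractant wells. Fix one extra insert per line at that moment in each repeat, and subtract its underside count.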